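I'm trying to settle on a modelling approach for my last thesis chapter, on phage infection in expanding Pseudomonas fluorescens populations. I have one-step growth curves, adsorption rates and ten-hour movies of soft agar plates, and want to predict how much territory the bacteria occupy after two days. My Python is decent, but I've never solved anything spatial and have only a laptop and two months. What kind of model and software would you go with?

I'd use a continuum reaction-diffusion model with chemotaxis, solved on a grid in NumPy with Numba. Track susceptible cells, infected cells, free phage, nutrient and a separate attractant, since merging those two can give falsely straight sector edges. Split infection into about 1/CV² stages, where CV is your latent period's coefficient of variation, as a single stage can wrongly keep sectors widening. Let infected cells swim, since they carry phage much faster than it diffuses. Reduce lysis rate and burst size as nutrient runs out.

Spend two weeks on a phage-free radial model, fitting motility to your movies with growth rate measured separately. Then take three weeks to add phage in two dimensions, starting from your measured adsorption rate and burst size. Leave the rest for sensitivity analysis and writing. A 0.2 mm grid should run in minutes. Use no-flux walls and upwind chemotaxis, and check that halving the spacing, with a suitably smaller time step, preserves the answer.

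The main risk is extrapolating from ten hours to 48. Resistant cells can emerge, and unconsumed attractant can draw a widening sector's flanks together, leaving only a narrow travelling infection. Your strain may or may not do this, so run a few two-day plates now, using 24 cm dishes inoculated near a corner. Add a resistant population only if isolates test resistant. Fit the first seven hours, test on the last three and the large plates, and report a range of predictions.

If you'd rather not write the solver, py-pde is the easiest start. If your movies show no travelling rings, drop chemotaxis and use simple diffusion with growth.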